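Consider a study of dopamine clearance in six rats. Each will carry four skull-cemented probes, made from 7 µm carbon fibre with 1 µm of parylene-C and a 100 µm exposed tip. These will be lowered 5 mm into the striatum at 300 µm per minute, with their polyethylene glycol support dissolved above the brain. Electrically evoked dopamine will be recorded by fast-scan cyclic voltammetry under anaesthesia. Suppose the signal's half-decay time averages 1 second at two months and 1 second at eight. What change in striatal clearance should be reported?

The obvious reading is that clearance has not changed. The evoked signal falls mainly because transporters take dopamine back up, and it takes the same time to halve at both ages. If the decay is approximately first order, a half-time of 1 second corresponds to an apparent rate constant of about 0.7 per second on each occasion.

What could undo this is a change at the electrode. A thickening glial scar could delay dopamine's movement to and from the fibre, making the decay reflect diffusion as well as uptake. To hide a real change, however, that delay would have to develop between months two and eight and happen to offset faster uptake. These probes are only about 9 µm across, are inserted slowly, and enter without their support, so they should provoke little scarring. The insertion response should also have largely settled before the first measurement. A gradual loss of sensitivity would mainly reduce the signal's height, and scaling a curve down does not alter its half-decay time.

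The straightforward reading therefore holds. With the same stimulation and anaesthesia at both sessions, the report should state that there was no detectable change in striatal dopamine clearance between two and eight months, with a mean half-decay time of 1 second at each. Average the probes within each rat, and give a confidence interval from the six paired differences to show how large a change the data could exclude.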